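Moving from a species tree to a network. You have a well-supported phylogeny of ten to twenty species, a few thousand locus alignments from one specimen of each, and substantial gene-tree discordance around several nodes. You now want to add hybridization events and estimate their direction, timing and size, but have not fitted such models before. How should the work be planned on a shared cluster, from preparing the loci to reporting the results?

Screen broadly first, because a full likelihood network search is impractical. Then fit a few events in bpp on subsets of four to six species and on the full fixed tree.

Remove paralogues and poor alignments, retain heterozygous sites, and estimate gene trees with IQ-TREE as array jobs. Use Dsuite and SNaQ, allowing zero to three reticulations with ten starts each, to find discordance that lineage sorting cannot explain.

For each candidate, compare both directions, an unsampled donor and no gene flow. Time a 200-locus pilot before requesting resources, then run two to four checkpointed chains with four to eight cores each, allowing days to weeks. Start all-species runs first, on random halves of the loci to cut cost. Require agreement between chains and effective sample sizes above 200.

With single sequences, support for a few percent of introgression can change with the species and other events included. Fit weak events with and without the major ones, and call them unresolved if species sets or models disagree.

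Report introgression probabilities and times with intervals, Bayes factors, prior sensitivity and any unresolved directions. Dates in years need a mutation rate or calibration.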